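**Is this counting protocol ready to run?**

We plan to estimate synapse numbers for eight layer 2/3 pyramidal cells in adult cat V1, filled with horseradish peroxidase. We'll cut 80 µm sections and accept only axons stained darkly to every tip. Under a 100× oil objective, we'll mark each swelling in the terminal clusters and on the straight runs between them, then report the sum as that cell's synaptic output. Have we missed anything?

**Best answer**

Most people would ask about incomplete filling, but your staining criterion covers that. I'd look instead at the step where a shape is accepted as proof of what something is.

Different things can share a silhouette, so a count that never looks inside them tends to run high. Ear researchers meet this in one mouse strain, where the tops of healthy inner hair cells bulge with age, for unknown reasons, and can be scored as damaged in surface images.

Your silhouette is a thickening of the axon, which could be a terminal or just a place where an organelle sits. Counting both would exaggerate each cell's output, and in these cells the excess is known to lie between the clusters.

Within clusters, nearly every bouton makes a synapse. On the straight linking segments only about half of the swellings do, while the rest contain mitochondria but no vesicles, so a raw count there is roughly 1.8 times too high.

Before you start, split the score sheet into those two compartments. Record swelling sizes and your inclusion threshold, since the conversion probably depends on how many tiny ones you accept. Then report each cell's synapses as its cluster count plus 0.55 times its linking count, repeating the calculation with 0.4 and 0.7 to show the uncertainty.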